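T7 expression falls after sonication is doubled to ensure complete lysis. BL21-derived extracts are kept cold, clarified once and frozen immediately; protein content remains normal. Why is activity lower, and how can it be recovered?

Over-sonicated extract often needs a run-off incubation, even though BL21 extract lysed at the optimal dose does well without one for T7 expression. Harsh lysis may release inhibitory nucleic acids and debris, though the mechanism is uncertain. Heating and foaming can also damage the translation machinery, and inactive proteins still count in a protein assay.

Incubate an aliquot at 37°C for one hour, spin at 12,000 × g for 10 minutes at 4°C, and assay the supernatant against untreated extract. If it improves, treat the rest and flash-freeze.

Recovery may be partial, so return to the original dose next time, using 10 second pulses with at least 20 seconds of rest in ice water. Better still, compare half, one and two times that dose on one cell suspension, each with and without run-off, and choose by expression, accepting incomplete lysis.

If activity stays low, respin at 18,000 × g for 15 minutes to remove fine debris, and titrate magnesium in 2 mM steps. If the extract supplies its own T7 polymerase, try adding purified enzyme, since rescue would point to lost transcription.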